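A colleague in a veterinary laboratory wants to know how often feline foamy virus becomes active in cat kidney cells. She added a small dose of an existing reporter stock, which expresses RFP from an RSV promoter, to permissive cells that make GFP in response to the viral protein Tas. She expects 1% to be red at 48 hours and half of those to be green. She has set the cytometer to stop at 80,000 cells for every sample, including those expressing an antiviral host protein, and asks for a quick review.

The assumption that half will be green is the part to change. RSV drives RFP whether or not the virus makes Tas, whereas Tas has to start from a weak internal promoter. Silent and defective genomes can therefore give red cells, and these may be the majority even in a permissive line.

She should plan on about one red cell in ten being green. That figure has a narrow basis and may not hold for the feline virus, so this run is best treated as a pilot.

1. Using uninfected and single-color controls, she should measure the red fraction f and the green share of red cells p in each condition.

2. She should then collect N = k/(f × p) live single cells to obtain k double-positive events. For k = 400, f = 0.01 and p = 0.1, that is 400,000 cells, five times her setting. The relative standard error of p, sqrt((1 − p)/k), is then about 5%.

3. The antiviral samples need their own calculation. If p were 0.01 at the same f, her setting would capture about eight double-positive cells. Reaching 400 would take four million cells, so she may need larger dishes too.

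4. She should report both the RFP titer and p. With this marker, a protein that inhibits the internal promoter can lower the share sharply while changing the titer much less.

Three controls support the interpretation. An unrelated vector expressing linked RFP and feline Tas constitutively should turn most red cells green, although it may supply more Tas than infection does. Adding an integrase inhibitor at 24 hours should leave the 48-hour result unchanged if there is no secondary spread. Colony counts from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control, will show whether the host protein reduces integration.

She should not describe red-only cells as latent unless she can reactivate them.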